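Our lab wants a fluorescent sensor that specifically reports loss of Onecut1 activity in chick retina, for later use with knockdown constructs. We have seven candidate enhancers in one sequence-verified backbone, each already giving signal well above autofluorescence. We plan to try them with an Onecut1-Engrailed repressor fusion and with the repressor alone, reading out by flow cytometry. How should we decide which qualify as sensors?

People usually worry that a sensor will be too dim, but yours already clear autofluorescence.

The difficulty lies in selecting a detector with just one stimulus, when that stimulus may have widespread effects. Anything that follows those effects will pass the selection, whether or not it detects the event that you care about.

Your stimulus is the fusion, which can raise even unrelated enhancers some two- to fourfold over the repressor alone. This may reflect nonspecific activation or a general increase in differentiation. An enhancer chosen for a dependable threefold rise might therefore say little about Onecut1, and could mislead you throughout the knockdown work.

Make each candidate beat an enhancer that has no reason to respond. Choose one from an unrelated retinal cell type, such as bipolar cells, with no specific dependence on Onecut1. Put it in your backbone and confirm countable signal at harvest. An enhancerless plasmid cannot do this job, as it may remain almost silent with either effector.

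Run the reference and candidates under both effectors with a constitutive marker, using about four retinas per condition in two independent experiments. Calculate each reporter's fold change in the percentage of marked cells that express it, checking that no near-zero baseline is inflating the value. Take forward only candidates that rise significantly and whose fold change clearly exceeds the reference's in both experiments.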